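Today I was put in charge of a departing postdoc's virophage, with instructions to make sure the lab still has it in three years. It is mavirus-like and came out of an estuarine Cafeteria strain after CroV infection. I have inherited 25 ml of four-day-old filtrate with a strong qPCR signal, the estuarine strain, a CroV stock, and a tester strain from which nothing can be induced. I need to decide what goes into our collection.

My first instinct is to aliquot the filtrate and freeze it. But free particles reportedly come out noninfectious, and qPCR alone would hide the loss. That warning lacks measurements, so I will sacrifice one aliquot to see whether it still multiplies. Falling back on the estuarine strain is risky too, because each induction may give different variants.

What I should freeze is a cloned cell with the virophage in its genome. I will filter twice at 0.22 µm, give the tester strain several doses without any CroV, and passage for a week. I want washed cells at 0.1–0.3 polymerase B copies per genome, so that multiple insertions are uncommon. Cloning at 0.3 cells per well will then give few carriers, which means screening several plates. Positives and untouched tester cells both get cryopreserved.

Then I must prove that I can get it back. I will thaw a clone, induce replicates with CroV, double-filter, and amplify once in tester cells at multiplicities of 0.01 or less for virophage and 0.1 for CroV. Sequencing will show which variant I caught. Recovery after years is undocumented, so I will retest annually and renew the refrigerated CroV every few months.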